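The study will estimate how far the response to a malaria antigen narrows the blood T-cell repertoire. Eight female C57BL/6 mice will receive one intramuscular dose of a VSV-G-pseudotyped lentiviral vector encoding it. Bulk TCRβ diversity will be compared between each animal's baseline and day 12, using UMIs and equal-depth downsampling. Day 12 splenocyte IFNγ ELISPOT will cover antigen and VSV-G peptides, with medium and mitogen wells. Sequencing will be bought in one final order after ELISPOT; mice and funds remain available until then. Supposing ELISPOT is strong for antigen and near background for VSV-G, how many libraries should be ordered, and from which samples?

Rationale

Eight animals sampled twice would give sixteen libraries, provided that the change from baseline can be assigned to the malaria antigen. Pairing removes differences between individual starting repertoires, while UMIs and equal-depth downsampling address amplification bias and unequal sampling. Day 12 is also reasonable for capturing expansion after lentiviral immunisation. Neither measurement nor timing therefore calls for a different order.

Attribution is harder. Between the two bleeds, each mouse receives an entire vector preparation, including Gag and Pol proteins, the envelope, and probably residual producer-cell and culture-medium proteins. Any of these can expand T-cell clones. Innate stimulation and the earlier bleed may also shift the balance of naive and effector cells in blood. Bulk TCRβ diversity registers all such changes without identifying what the expanded clones recognise.

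A near-background VSV-G ELISPOT might appear to remove that concern, but it shows only that few splenocytes release IFNγ in response to those particular peptides. It says nothing about capsid or carried-over proteins, cells making other cytokines, or redistribution in blood. Likewise, the strong antigen result establishes that immunisation worked without establishing its share of the narrowing. The antigen may well dominate, but the aim is to estimate a magnitude, and an unmeasured vector contribution risks inflating it appreciably.

That contribution can still be measured because mice and funds remain available. Eight additional females of matching age and source should receive a vector expressing no antigen, prepared in the same way and matched for particle dose, with identical bleeds. They should ideally run alongside the antigen group; if that group has already finished, their own baselines will absorb much of the cohort difference.

The order should be thirty-two libraries, comprising baseline and day 12 blood from eight antigen-vector mice and eight empty-vector mice, sequenced together. Antigen-attributable narrowing is then the difference between the groups' paired changes. The size of the vector effect is uncertain, but there is little doubt that this ELISPOT cannot substitute for measuring it.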